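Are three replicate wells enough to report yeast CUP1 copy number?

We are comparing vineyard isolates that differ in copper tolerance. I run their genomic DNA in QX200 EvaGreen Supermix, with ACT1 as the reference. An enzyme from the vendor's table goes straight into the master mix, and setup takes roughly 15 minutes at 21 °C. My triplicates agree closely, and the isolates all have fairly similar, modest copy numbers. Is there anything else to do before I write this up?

Gene copies on the same DNA molecule enter the same droplet and count once. Uncut CUP1 arrays could thus give low, similar values with excellent triplicates, and more wells would not expose the problem.

Your setup may not cut them. Even vendor-listed enzymes can stall in that mix at 21 °C: HindIII-HF and BamHI-HF can leave DNA mostly whole until warmed to 37 °C, though ScaI-HF works unwarmed. This has not been widely checked, so test your exact combination.

Make sure your enzyme has a site within the repeat unit and none in either amplicon. Prepare two 22 µL tubes, each containing 1× supermix, 5.5 U of enzyme and around 140 ng of yeast DNA. Give one 15 minutes at 21 °C and the other 15 minutes at 37 °C. On agarose, compare both with undigested DNA and a conventional digest in the enzyme's buffer. Use whichever treatment reproduces the conventional smear, always before droplet generation. If neither does, digest separately and dilute.

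Before reporting, verify that warming hasn't raised blank counts and that a predigested isolate gives the same copy number.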